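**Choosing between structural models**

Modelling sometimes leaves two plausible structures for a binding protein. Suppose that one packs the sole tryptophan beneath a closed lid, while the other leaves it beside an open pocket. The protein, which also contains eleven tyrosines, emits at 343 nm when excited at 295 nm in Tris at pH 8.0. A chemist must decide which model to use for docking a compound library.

The customary reading takes 343 nm as partial exposure and selects the open model, but it assumes that only tryptophan emits. Some protein tyrosines ionize near pH 8, absorb at 295 nm and emit at 340-345 nm, so a closed protein can appear open. Before docking, record a tryptophan-free variant at matched concentration, pH and settings. If it is essentially dark, the reading stands. If it emits, incorporate 7-azatryptophan, excite at 310 nm and measure anisotropy decay near 380 nm. A correlation time around 1 ns favours the open model, although mobility does not prove exposure.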